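Read hastily, plasma that still neutralises HIV after exposure to an isolated envelope subunit seems to lack antibodies against that subunit's sugar site. Often it has them, and they possibly need the assembled envelope or differently made sugars.

Equally, trimers of the nerve protein gephyrin seem unable to hold a truncated partner, collybistin, until brain lipids are supplied, probably because assembly needs a self-contact that trimers suppress. Both negatives may come from testing a part outside its whole.

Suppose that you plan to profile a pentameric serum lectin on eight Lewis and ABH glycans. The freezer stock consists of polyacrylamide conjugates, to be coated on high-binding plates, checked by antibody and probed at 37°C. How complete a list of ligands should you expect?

These conjugates are also parts out of context, and may bind less well than the originals. Expect a list that could be too short. A glycan can fail on one carrier while binding on another, although the evidence is slight and poor access merely suspected. With no known missing ingredient to restore, compare presentations:

1. Obtain every candidate on both polyacrylamide and human serum albumin.
2. Coat at about 10 µg/ml, including glycan-free carriers. Staining confirms presence, but not access for your lectin.
3. Titrate at 4°C and 37°C, subtracting the matching carrier.
4. Check against phenotyped secretor and nonsecretor saliva.
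5. Report no detectable binding only when both carriers fail at both temperatures, controls work, and saliva doesn't contradict them.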